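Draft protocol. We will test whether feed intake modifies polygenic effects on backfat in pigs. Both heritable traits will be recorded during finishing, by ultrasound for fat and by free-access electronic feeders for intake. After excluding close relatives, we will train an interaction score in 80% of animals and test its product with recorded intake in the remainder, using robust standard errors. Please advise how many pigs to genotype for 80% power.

Comments. The number depends on the test, and this test treats a trait that the animal controls as though it were imposed. Where the response feeds back on such a trait, a term containing it can echo the response, and a larger sample only makes the echo more significant.

Fatness plausibly alters genetic effects on appetite. Recorded intake would then include genotype times backfat, inflating the proposed coefficient and suggesting that intake is the modifier. Robust errors address variance and would leave this bias in place. Whether these pigs have such feedback is unknown, but the draft could not distinguish it from the effect sought. Size the study for a test using the intake polygenic score, which will need more animals.

1. Add an additive intake scan in the training set, and require that its score predict intake in the test set.
2. Test interaction score × intake score, keeping recorded intake, the interaction score, the additive backfat score and covariates.
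3. Repeat the scans and test with the traits exchanged, correcting for both directions.
4. On existing genotypes from this population, simulate null and one-way interactions, with and without exposure-dependent residual variance.
5. If false positives stay near the nominal rate, choose the number that gives 80% power in each direction.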